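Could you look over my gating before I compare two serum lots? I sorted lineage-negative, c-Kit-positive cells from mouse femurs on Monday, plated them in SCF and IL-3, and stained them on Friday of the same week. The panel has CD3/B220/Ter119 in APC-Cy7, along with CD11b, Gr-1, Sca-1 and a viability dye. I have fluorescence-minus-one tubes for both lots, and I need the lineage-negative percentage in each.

Your fluorescence-minus-one tubes are the right basis for these gates. They become misleading when mast cells build up, from around two weeks in IL-3, and bind antibodies nonspecifically. That situation calls for isotype gating and heparin. Your cells have had only four days in culture, which is too early for that buildup.

Select live single cells, and set each lineage boundary at the upper edge of the corresponding control for that serum lot. Apply those boundaries to the full stains, count the cells negative in every lineage channel, and compare the lots as planned.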